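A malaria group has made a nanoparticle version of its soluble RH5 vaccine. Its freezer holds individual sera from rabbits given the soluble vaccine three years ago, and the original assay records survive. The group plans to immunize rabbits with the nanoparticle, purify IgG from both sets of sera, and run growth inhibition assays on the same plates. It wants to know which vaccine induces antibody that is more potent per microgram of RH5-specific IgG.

Each potency value arises from a vaccine lot, an animal's response and an assay. Sharing plates equalizes only the last of these.

**1. Why can the plan mislead?**

Rabbit cohorts given an identical vaccine can differ two- to threefold in EC50, the specific IgG concentration giving 50% inhibition. That difference remains when stored sera are reassayed, and it could create or hide a nanoparticle advantage. The evidence is limited and the cause unknown, and matching breed and schedule is not a proven remedy.

**2. What should the group do?**

It should immunize a fresh soluble-vaccine group. Randomize one batch of rabbits among nanoparticle, soluble vaccine on its original regimen, and negative controls, sharing the facility, period and interval from final dose to bleed. Choose n per group so that t × s × √(2/n) lies well below the log of a prespecified equivalence margin, where t is Student's critical value and s is the between-animal standard deviation of log EC50.

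Quantify all samples together against tag-free RH5, converting ELISA units to mass by regression against affinity-purified specific IgG. Titrate every rabbit's purified IgG, balancing groups across plates and keeping individual archived samples as a separate group. Multiply each well's total IgG concentration by that animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate each animal's EC50, reporting a lower bound if inhibition never approaches 50%.

**3. How should the results be read?**

Report the geometric mean EC50 ratio and its confidence interval from the concurrent groups alone. Nonsignificance does not establish equivalence. Then compare the archive's repeat values with its records, where disagreement suggests measurement drift or storage damage. If those agree, a gap between archived and fresh soluble-vaccine groups suggests a cohort or lot effect. Never pool those two groups.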